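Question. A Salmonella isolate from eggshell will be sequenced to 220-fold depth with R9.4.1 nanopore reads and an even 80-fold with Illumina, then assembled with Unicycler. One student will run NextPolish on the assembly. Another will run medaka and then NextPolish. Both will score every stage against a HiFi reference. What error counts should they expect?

Model answer. The second route places a noisy correction ahead of a precise one that has blind spots. In such a sequence, the kind of error passed along can matter more than the number, since many removable errors cost less than a few permanent ones.

Here, Unicycler's residual errors probably lie largely beyond the short reads' reach, in places such as repeats. Long reads can repair those sites, while introducing mostly homopolymer indels, which short reads readily remove. Anyone scoring the routes halfway would therefore pick the wrong one.

Both students should start with tens of errors, and the first should finish with several dozen. The second should see a rise to a couple of thousand, then a fall to about six. The route to follow is one medaka round, using the model that matches the basecaller, and then up to four rounds of NextPolish.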